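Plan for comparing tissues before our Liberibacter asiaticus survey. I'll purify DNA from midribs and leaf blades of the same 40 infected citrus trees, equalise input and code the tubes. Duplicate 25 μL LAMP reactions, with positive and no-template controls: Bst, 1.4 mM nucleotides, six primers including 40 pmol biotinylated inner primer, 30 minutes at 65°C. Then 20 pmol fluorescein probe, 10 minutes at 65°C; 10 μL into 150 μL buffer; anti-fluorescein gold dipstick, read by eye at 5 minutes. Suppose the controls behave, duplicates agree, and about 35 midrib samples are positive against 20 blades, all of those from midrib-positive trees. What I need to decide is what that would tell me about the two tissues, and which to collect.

Fifteen trees would be positive only in midribs and none only in blades, an imbalance far beyond chance. Could reading by eye miss weak reactions that a gel would show? LAMP usually makes abundant product once it takes off, so few should be borderline. Both tissues also share the same coded readout and DNA input, so blades falling below its threshold more often would still point to less target. That fits a phloem-limited bacterium, since midribs are richer in phloem.

Midribs would therefore give more detectable target per unit of DNA, identifying about 88% of infected trees against 50% for blades. I'll collect midribs for the survey.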